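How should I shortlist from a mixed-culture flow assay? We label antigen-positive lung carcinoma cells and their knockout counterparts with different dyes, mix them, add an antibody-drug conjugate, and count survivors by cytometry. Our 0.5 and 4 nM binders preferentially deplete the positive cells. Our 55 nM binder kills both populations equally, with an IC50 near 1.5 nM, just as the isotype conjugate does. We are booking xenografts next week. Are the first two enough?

Best answer: Potent conjugates kill cultured cells nonspecifically at concentrations where moderate binders are barely bound. Your third candidate's occupancy, C/(C + Kd), is 1.5/56.5, under 3%, so equal depletion is uninformative. It could still win in tumors, where tight binders tend to stall near vessels and clear faster.

Keep it if it is well conjugated, internalizes and binds specifically when titrated well above Kd. Supporting evidence is thin, so let xenografts decide. Match molar dose and loading, include the isotype, and lower doses threefold until candidates separate. Track blood levels for at least three weeks and regrowth for six to seven.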